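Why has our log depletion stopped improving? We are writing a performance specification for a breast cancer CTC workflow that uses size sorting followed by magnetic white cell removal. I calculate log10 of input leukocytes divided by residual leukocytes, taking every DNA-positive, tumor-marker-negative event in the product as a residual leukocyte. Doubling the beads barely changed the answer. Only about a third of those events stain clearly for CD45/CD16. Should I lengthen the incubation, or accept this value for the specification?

Fix the denominator first. In this type of product, around half the background can be bare nuclei, with erythroblasts a smaller contributor. Nuclei can be big enough to sort with cells but lack the surface antigens your beads recognize, so longer incubation is unlikely to help with them. More lineage antibodies will not identify them either.

Add fluorescent concanavalin A, glycophorin A and CD41. Titrate the lectin against isolated nuclei and whole cells, since both can bind it. Within your tumor-marker-negative gate, score lectin-positive, lineage-negative events as bare nuclei and verify their lack of cytoplasm in brightfield. Count as leukocytes the CD45/CD16-positive events below threshold for the other three stains, ignoring platelet specks. Then use:

Log depletion = log10(input leukocytes / identified leukocytes in the whole product).

If a third are truly leukocytes, your figure rises by about half a log. Report total background and unclassified events separately, because purity has not improved.

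Nuclei, leukocytes, erythroblasts and megakaryocytes can explain upwards of 90% of background. Data behind those shares are sparse, so verify them on your platform, including with healthy blood.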